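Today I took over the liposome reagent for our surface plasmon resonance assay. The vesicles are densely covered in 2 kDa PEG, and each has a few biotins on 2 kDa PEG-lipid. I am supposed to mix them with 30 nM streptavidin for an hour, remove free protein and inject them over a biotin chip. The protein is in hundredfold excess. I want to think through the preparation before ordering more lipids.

Those matching lengths worry me. Neighbouring chains can cover the biotin, pushing association down towards 10²–10³ M⁻¹s⁻¹, so an hour could leave most vesicles bare whatever the molar ratio. I'll order 5 kDa biotin-PEG-lipid to reach above the 2 kDa layer.

Those constants come from gold, so liposomes need their own titration. I'll try 30, 300 and 3,000 nM protein, purify, and compare initial binding slopes at equal vesicle concentration, subtracting a blocked channel and avoiding transport limitation. I'll load where the slope stops rising.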